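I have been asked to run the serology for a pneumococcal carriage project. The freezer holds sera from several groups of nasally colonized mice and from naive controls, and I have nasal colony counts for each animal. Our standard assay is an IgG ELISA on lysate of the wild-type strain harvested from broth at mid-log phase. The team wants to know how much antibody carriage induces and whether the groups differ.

What did these immune systems actually meet? In the nose, pneumococci live in aggregates and biofilms, whose proteins differ substantially from those of broth cells. Carriage antibodies bind biofilm lysate more strongly, so our standard plate could understate the response and flatten group differences. There is no established correction factor. I need both coatings.

1. I will confirm that the strain forms good biofilms, since a poor former adds little signal. That means staining washed, dried 24-hour cultures with 0.1% crystal violet, rinsing, dissolving in acidified ethanol, and reading at 595 nm. If staining is weak, I will include a strong former.
2. I will dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish and leave it undisturbed for 24 hours at 37°C in 5% CO₂.
3. After discarding the medium and washing gently twice with PBS, I will collect the adherent layer in 1 mL PBS and pellet it. I will harvest parallel broth cells at an optical density of 0.3–0.5.
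4. I will lyse both identically at 37°C until clear, using Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS.
5. After matching protein by BCA and a stained gel, I will coat at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.
6. Every serum goes on both wild-type lysates, titrated around 1:1,000 to avoid saturation. Naive sera should stay low on each.

I will report both signals and each mouse's background-corrected biofilm-to-broth ratio, flagging ratios whose broth signal is near background. An unencapsulated derivative will help assess capsule's contribution, and the colony counts will show whether exposure was unequal.

The evidence is limited, especially for IgA. A dish is also not a nose, and my preparations differ in age, so I will measure our own gap before accepting any null result.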